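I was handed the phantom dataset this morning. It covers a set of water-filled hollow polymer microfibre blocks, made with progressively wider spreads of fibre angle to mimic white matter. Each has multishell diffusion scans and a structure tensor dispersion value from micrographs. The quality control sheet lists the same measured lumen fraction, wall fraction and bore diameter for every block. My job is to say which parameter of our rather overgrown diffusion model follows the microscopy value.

Do I need anything besides dispersion in the regression? In brain sections I would, because fanned regions are commonly less myelinated. The dispersion slope then picks up a slight change in spherical mean, and the comparison can settle firmly on a swap from intra-axonal to extra-axonal fraction.

That requires density to vary with angle. These blocks share their lumen fraction, wall fraction and bore, so there is no density effect to inherit. One predictor will do.

I'll compute l=0 and l=2 for each shell and regress them on centred dispersion, with the intercept as baseline. Slopes times the dispersion range give me the observed change, and bootstrapping gives its covariance. Then I'll simulate small changes in each parameter, pairing the fractions and using priors appropriate to polymer fibres. I'll rank the candidates by likelihood, integrating over the size and direction of change.

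I expect anisotropy to fall while the means hold steady. I'll overlay the top candidate on the measurements and, if it fits, write up the simple regression.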